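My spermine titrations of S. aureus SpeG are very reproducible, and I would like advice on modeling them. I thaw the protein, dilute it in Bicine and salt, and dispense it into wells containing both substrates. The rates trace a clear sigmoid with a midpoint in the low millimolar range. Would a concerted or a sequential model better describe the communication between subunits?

First repeat the titration with enzyme that has been diluted and pre-incubated in spermine, using acetyl-CoA as the trigger. Your sigmoid may disappear. Spermine orders an allosteric loop and changes subunit assembly, and enzyme that first meets it at time zero can seem around a thousandfold less efficient.

Hold the protein at 100 µg/mL in 4 mM spermine, and make your 40× stock in 0.4 mM. Mix one part with nineteen parts of each double-strength spermine solution. After pre-incubation, combine 50 µL with 50 µL of 2 mM acetyl-CoA. Increase the pre-incubation until it makes no further difference. Begin around 1 nM monomer and sample early enough to use only about a tenth of the spermine, remembering that the stock contributes 10 µM.

Fit rate against spermine concentration S using v = Vmax·Sⁿ/(Kⁿ + Sⁿ), with n free and then fixed at 1. Primed enzyme should give a hyperbola with its midpoint K below roughly 0.1 mM.

Collect an unprimed curve under matching conditions and report both procedures. The mechanism is unproven, and nobody knows which state dominates in cells.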